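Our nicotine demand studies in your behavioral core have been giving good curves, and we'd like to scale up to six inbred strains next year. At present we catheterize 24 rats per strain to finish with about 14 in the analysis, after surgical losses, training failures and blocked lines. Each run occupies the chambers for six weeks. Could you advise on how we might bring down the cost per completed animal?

I'd tackle attrition first, then chamber time. You now finish 58% of your rats, so six strains would take 144 surgeries. At 75%, you would need 19 per strain, saving 30 surgeries. Sort your past losses by cause and week, and start with the late ones, which cost the most.

Those are usually blocked lines. I'd use rounded-tip polyurethane catheters with closed vascular access buttons, flush daily with heparinized saline at about 30 U/mL, and use a locking solution over breaks. Match insertion length to body size in each strain. For surgical losses, use one practiced surgeon, isoflurane, warmth and fluids, and pilot three or four rats from each unfamiliar strain. Check patency with methohexital or propofol before training and whenever responding drops, so failed rats don't hold chambers.

For training failures, two or three days of food training before surgery, mild food restriction and a cued 0.03 mg/kg nicotine dose (as base) usually help. Keep these identical across strains, and allow food-driven pressing to subside before measuring demand.

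Advance patent rats that fail only lever discrimination, since some discriminate once infusions cost more, and dropping them can exaggerate strain differences. Require intake above the upper 95% confidence limit of the mean for concurrent same-strain saline controls, and budget for those. Count rats reaching 2:1 active to inactive presses over a preset window during escalation as late acquirers. The yield is uncertain, so check how many past failures had good intake, and compare demand with and without late acquirers. Report them and the remaining patent nonacquirers as results, because slow or failed acquisition may itself be a strain difference.

The biggest chamber saving is running two or three squads a day, if your sessions last two hours or less. Balance strains across squads and runs, and stagger surgeries so vacancies can be refilled. If you spend several days at each price, reanalyze your existing data using only the first session or two. If demand intensity and elasticity hold up, shorten the series, which also gives lines less time to block. A within-session curve is faster still, but nicotine loading complicates it, so I'd validate it before switching.

Finally, check whether you need 14. A mixed-effects demand model can use partial curves from rats that lose patency, and a power simulation from your data may support fewer. I'd try the changes on one cohort before ordering for all six strains.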